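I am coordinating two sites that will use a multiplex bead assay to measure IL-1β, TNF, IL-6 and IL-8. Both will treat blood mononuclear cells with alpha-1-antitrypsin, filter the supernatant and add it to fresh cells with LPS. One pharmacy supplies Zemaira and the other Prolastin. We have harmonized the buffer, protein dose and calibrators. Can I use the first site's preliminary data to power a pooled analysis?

Hold off on pooling, because you would probably average a real effect with almost none and then blame the second site. These filtrates suppress IL-1β in step with the availability of the protein's Cys232 thiol. Zemaira undergoes reduction during purification and has plenty, whereas Prolastin has little, even in an identical buffer. Any success with ATP-triggered release is a poor guide, as the preference there is for oxidized protein.

First, send every lot to one laboratory for a fluorimetric thiol assay after buffer exchange. Subtract the blank and divide by protein molarity, taking 4 mg/ml as 77 µM. Judge the values against a lot known to work, because there is no established pass mark.

Next, supply both sites with one thiol-rich lot and have each run Prolastin alongside it on the same donors' cells. Make secreted IL-1β the primary outcome, since your other three cytokines should stay unchanged.

Finally, power the study from that paired pilot. Existing evidence is too slight to exclude a small Prolastin effect.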